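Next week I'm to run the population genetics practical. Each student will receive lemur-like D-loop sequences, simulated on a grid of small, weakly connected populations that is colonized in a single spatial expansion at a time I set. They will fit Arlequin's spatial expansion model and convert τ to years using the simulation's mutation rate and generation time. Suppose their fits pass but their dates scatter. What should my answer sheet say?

With real, strongly structured grey mouse lemur samples, I'd be wary. When those have two nonzero mismatch peaks, a passing fit covers only one, and τ reports the locally dominant peak.

But I'm setting this history myself, and it contains exactly one expansion. There is no second event for τ to overlook, and the scatter comes from chance in genealogies, mutation and sampling. My sheet will treat τ as a noisy estimate of that expansion's age. Students will multiply it by generation time, divide by twice the whole sequence's mutation rate per generation, and compare the answer with my setting.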